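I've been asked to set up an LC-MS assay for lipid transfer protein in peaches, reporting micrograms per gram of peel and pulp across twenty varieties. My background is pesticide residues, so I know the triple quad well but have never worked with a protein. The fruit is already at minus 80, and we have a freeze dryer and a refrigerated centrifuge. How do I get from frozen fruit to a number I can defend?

Digest the protein, Pru p 3, with trypsin and quantify its peptides by MRM against isotope-labelled versions, much like isotope dilution for residues.

1. Choose two or three unique peptides from the mature UniProt sequence using Skyline, avoiding methionine and, where possible, cysteine. Order heavy versions, quantified light standards and purified Pru p 3.
2. Prepare three pools of fruit per variety. Peel while partly frozen, using separate blades for pulp, because the much richer peel easily contaminates it.
3. Weigh, freeze-dry, reweigh and mill.
4. Extract 50 mg twice with 1 mL of 6 M urea in 100 mM Tris pH 8, with PVPP to bind phenolics. Spin, pool and check the pH.
5. Reduce an aliquot with 10 mM DTT for an hour at 37 °C, then alkylate with 25 mM iodoacetamide for 30 minutes in darkness. The protein resists trypsin until its four disulfides are broken.
6. Dilute below 1 M urea, add heavies and digest overnight at 1:20 trypsin to protein.
7. Acidify, desalt on C18 and run a 15-minute acetonitrile gradient with three transitions per peptide.
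8. Convert moles to micrograms using about 9.1 kDa, correcting for dilution and water loss.

Heavy peptides don't correct for incomplete extraction or digestion, so add a digestion time course, pellet re-extraction and intact protein spike recovery to your usual validation. Run a pooled peel QC in every batch.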